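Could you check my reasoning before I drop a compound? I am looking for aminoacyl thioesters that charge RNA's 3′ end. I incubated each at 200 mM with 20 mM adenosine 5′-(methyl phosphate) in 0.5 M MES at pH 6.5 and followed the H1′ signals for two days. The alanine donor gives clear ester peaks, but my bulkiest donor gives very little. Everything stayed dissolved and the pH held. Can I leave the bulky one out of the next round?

Yes, set it aside. A weak signal would be suspect with an acceptor such as AMP, whose phosphate monoester suppresses aminoacylation, probably by raising the diol's pKa. That would call for a repeat with plain adenosine. Your methyl phosphate, however, is a singly charged diester, like the linkage at RNA's last residue, and diesters react about as well as nucleosides. Rank the donors as usual, dividing summed ester H1′ integrals by total H1′. Findings on these models differ among labs, so confirm your leading donors on a short RNA duplex.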